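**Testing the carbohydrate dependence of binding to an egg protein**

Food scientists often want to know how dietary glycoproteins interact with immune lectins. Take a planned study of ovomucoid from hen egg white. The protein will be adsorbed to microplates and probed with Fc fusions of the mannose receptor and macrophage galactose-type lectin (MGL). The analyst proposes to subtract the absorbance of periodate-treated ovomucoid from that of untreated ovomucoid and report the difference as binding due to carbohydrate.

This subtraction assumes that oxidation leaves an inert, sugar-free protein. In fact, periodate converts vicinal diols to amine-reactive aldehydes and leaves other residues standing. On some plate-bound mollusk hemocyanins, it increases MGL binding even as it decreases mannose receptor binding. Whether ovomucoid behaves this way is unsettled, so assume neither a loss nor a gain, and handle the oxidized material as a modified ligand.

The most important measure is to prepare three forms from one stock, namely native, oxidized and PNGase F-treated, and to test all three with each lectin. Digestion does not guarantee a sugar-free protein, but the comparison reveals effects peculiar to periodate, whatever causes them.

Should denaturation before digestion aggregate the protein, use dissociating conditions and accept that more glycan may remain. A starting point borrowed from hemocyanins is to dialyze 1 mg against 130 mM glycine, 2.5 mM EDTA, pH 8.6, heat at 60 or 100 °C for 15 minutes, cool, and incubate with 2 μl PNGase F for 24 hours at 37 °C. Carry an additional portion through these steps without enzyme.

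Next, dialyze the treated samples into Tris buffer, pH 7.2, containing 5 mM each of magnesium and calcium chloride. Coat every form at the same concentration overnight at 4 °C and block. Apply receptor-Fc at 1 μg/ml in TBS containing 10 mM calcium chloride for two hours at room temperature. Wash, then detect with enzyme-conjugated anti-IgG.

Follow up any MGL increase by assaying native and oxidized protein with GalNAc, mannose or EDTA in separate wells. Inhibition by GalNAc and EDTA alone points to sugar recognition. For an increase that persists, try reducing leftover aldehydes and repeat the assay.

The analyst should thus replace the proposed subtraction with a table of all three signals for each lectin, citing losses shared by both treatments as evidence for carbohydrate involvement and listing periodate-only changes separately.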